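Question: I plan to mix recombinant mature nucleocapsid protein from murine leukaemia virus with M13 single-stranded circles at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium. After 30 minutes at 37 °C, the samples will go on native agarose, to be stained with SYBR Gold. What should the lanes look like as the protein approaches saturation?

Best answer: You are adding a small, basic protein to a long, floppy chain, so shape can change along with mass. A binder that ties distant segments together shrinks the coil, sometimes enough to outweigh the extra load and lost charge. Your circles might therefore speed up, and looking only above free DNA would make you underestimate binding.

This happens with HIV-1 NCp7. Near saturation, with magnesium, it compacts dilute circles into a band ahead of free DNA. Smears and well signal come from a separate aggregation step, favoured by concentrated samples, excess protein, low salt or magnesium, and linear strands.

For your protein that is only a suspicion. Titrate from well below to beyond 300–375 nM, which is one protein per 8–10 nucleotides, and score both sides of the free band. Dilute both partners if lanes smear, and check any fast species by atomic force microscopy.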